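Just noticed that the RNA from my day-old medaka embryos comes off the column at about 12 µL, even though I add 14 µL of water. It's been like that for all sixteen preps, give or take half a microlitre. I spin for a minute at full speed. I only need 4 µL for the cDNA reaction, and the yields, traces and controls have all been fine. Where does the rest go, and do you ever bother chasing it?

It stays in the column, and I wouldn't chase it. The silica membrane holds on to a little liquid however hard you spin, with a trace more left on the plastic. About 2 µL is the normal dead volume for this kind of small column, so 12 µL back from 14 is just what you should get. Losing the same amount across sixteen preps also tells you that your handling is consistent.

The retained water does contain some RNA, roughly a seventh of what dissolved if it is evenly mixed. That loss is similar for every sample and won't bias your comparisons. You already have enough for three cDNA reactions on paper, or two comfortably with some left for QC.

I'd only change things if a future experiment needed more:

- If you need more volume, add about 2 µL more than you want back, so 18 µL in for 16 µL out. The RNA will be a little more dilute.
- If a sample is irreplaceable and total yield matters, elute again with 10 to 14 µL of fresh water. Collect it in a separate tube so that it doesn't dilute the first eluate.
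- If you need a higher concentration, put the eluate back on the membrane, wait a minute and spin again. This can release a little more RNA, although you will still lose the dead volume.

Spinning longer will gain you next to nothing. I also wouldn't go below the kit's minimum elution volume, because the membrane may not wet fully and recovery becomes erratic.

When you calculate total yield, use the 12 µL you recovered. If you expect to repeat the cDNA reaction, take off your 4 µL before freezing and store the remainder at minus 80 °C, which saves it a thaw. Otherwise, keep adding 14 µL to the centre of the membrane and carry on as you are.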